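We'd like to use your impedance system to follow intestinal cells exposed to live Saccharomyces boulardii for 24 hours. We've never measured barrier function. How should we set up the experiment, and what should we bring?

I'd start with a small pilot on Caco-2 monolayers, using three yeast doses and a dye leakage assay alongside impedance. Impedance follows how well the cells resist a tiny current, so higher low-frequency resistance generally means a tighter barrier. However, live yeast can raise resistance nonspecifically for roughly the first six hours, possibly by accumulating on the cells, so an early rise shows neither tightening nor an intact barrier. Confirm the cultureware with us before seeding, because it must fit the instrument, and mention the live yeast when booking.

On 0.4 µm inserts, seed about 100,000 cells per cm² and feed every two to three days for 21 days. Look for a stable resistance, usually above 300 Ω·cm² after blank subtraction. Electrode plates are often ready in about a week and suit screening, but the dye assay needs inserts, which let you sample both sides.

Change the medium the day before dosing and record an overnight baseline. Meanwhile, grow the yeast overnight in YPD, then wash twice, count and resuspend in warm cell medium without antifungals. Add 10⁵, 10⁶ or 10⁷ yeast per mL on top of the cells and record every 15 to 30 minutes at 37°C with 5% CO₂. Expect a handling disturbance during the first hour.

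At dosing, add 1 mg/mL Lucifer Yellow on top, including in controls. Read fluorescence from the lower chamber (425 nm excitation, 540 nm emission) at the start and hourly for at least seven hours. A larger gain than in medium controls indicates leakage, and a smaller one supports tightening.

Use three or four wells per condition, including a medium-only addition, cell-free blanks, yeast without cells, and a damage control such as 0.1% Triton X-100. To follow secreted products by impedance alone, use sterile-filtered, pH-matched yeast supernatant. Express each well's resistance relative to its baseline, compare with the medium control, and eventually repeat on three separate days. Check pH and cell appearance at the end, since overgrowth can acidify the medium and lower resistance. If that happens, reduce the dose or try heat-killed yeast. Unchanged leakage is plausible in healthy cells, so testing protection would need a challenge such as TNF plus interferon gamma.

Bring your monolayers with a few spares, ideally two days early to recover from transport, plus about 100 mL of their usual medium, the damage control, Lucifer Yellow, black assay plates and a plate map. On dosing day, bring the fresh yeast, sterile PBS and YPD agar plates to confirm viable counts at the start and end.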